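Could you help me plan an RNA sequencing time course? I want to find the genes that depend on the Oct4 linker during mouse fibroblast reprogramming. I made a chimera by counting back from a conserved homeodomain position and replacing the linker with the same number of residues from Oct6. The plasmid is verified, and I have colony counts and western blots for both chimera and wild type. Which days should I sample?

You exchanged equal numbers of residues, but Oct6 has the longer basic cluster, so its first arginine probably came along. Your gene list could partly reflect that arginine.

Before choosing days, mark each parent's whole arginine and lysine run. Align both ends, gapping the shorter internally. End the Oct6 segment just before its run and resume at the start of Oct4's, even if the protein's length changes. One residue may separate partial activity from none. Evidence is limited to this pair, so compare both chimeras with wild type at matched expression, then sample around when they diverge.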